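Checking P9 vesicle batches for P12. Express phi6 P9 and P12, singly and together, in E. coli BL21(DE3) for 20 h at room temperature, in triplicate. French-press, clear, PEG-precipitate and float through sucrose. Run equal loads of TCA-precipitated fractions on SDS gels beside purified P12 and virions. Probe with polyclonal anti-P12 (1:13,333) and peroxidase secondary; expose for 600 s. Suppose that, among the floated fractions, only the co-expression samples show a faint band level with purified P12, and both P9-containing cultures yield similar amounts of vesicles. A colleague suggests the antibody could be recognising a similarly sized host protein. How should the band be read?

Read the band as a small amount of P12 floating with the P9 vesicles.

A polyclonal serum can recognise E. coli proteins, and a 600 s exposure could reveal weak cross-reactions, so size alone would not identify the band. However, the P9-only samples test the colleague's idea directly. They come from the same strain, contain similar amounts of vesicles and were processed and loaded alike. A host protein carried up with the membranes should appear there too, and it does not. The P12-only floated fractions are also blank, which argues against either free P12 or a host protein induced by it floating unaided. The supposed impostor would have to appear only when both phage proteins are made, bind this antibody and happen to match P12 in size. P12 itself is a much simpler explanation.

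Record the co-expression batches as containing a trace of vesicle-associated P12, and the P9-only batches as having none detectable. The faint signal at this long exposure fits P12 being a minor component of the preparation.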